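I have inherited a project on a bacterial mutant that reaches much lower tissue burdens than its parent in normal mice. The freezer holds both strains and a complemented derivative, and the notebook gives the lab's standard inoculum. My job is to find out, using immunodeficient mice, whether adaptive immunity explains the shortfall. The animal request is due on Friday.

A final burden reflects how many organisms establish themselves and how far they then expand. In a permissive animal, a generous inoculum may let a weak strain catch up, so a tie at our standard dose could hide an ordinary attachment defect. Evidence for this is limited, but a pilot will check it here.

I'll therefore request enough immunodeficient mice to try both strains at the standard inoculum and at a tenth of it. If they separate where the parent still infects dependably and is easily detected, I'll repeat with about ten new animals per group, adding the complemented derivative. Every dose goes in the report.

Sizing immunity's share requires both hosts at identical doses, with a strain-by-host interaction test on log10 burdens at each. I also want early inoculation-site samples and later serology from normal mice.

A surviving gap would show a function independent of adaptive immunity, without excluding evasion. To blame immunity, I need equivalence near the parent's infectious threshold and a defect that arrives with the adaptive response.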